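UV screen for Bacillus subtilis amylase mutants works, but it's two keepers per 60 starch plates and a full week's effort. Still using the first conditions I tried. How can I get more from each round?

My best bet is the UV dose, since you've never tuned it. Run one kill curve with five or six exposures, doubling each time, and aim for about 1 to 10% survival. Use exponential cells in a thin, stirred layer of saline, because spores, broth and dense suspensions all blunt the treatment. Plating each dose on rifampicin after outgrowth gives a quick measure of which produces the most mutants.

Next, look at colonies screened per plate. Allow two or three hours of recovery in broth in the dark so that mutations segregate, or mixed colonies will hide the phenotype. Freeze aliquots in 15% glycerol and titre one. You can then plate at the right density every time, and one irradiation supplies several rounds. Keep a few separate pools, since hits from one may be siblings.

If you want amylase negatives, aim for 150 to 200 colonies per plate and read early, before halos merge. For overproducers, stay nearer 50, rank by halo relative to colony diameter, and confirm in liquid. Dyed starch lets you pick live colonies directly, without iodine or replicas.

If a well-tuned round still gives only two, that may be the natural yield. Loss of one particular gene often turns up only once in several thousand survivors, so spend your effort plating more from the frozen pools.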